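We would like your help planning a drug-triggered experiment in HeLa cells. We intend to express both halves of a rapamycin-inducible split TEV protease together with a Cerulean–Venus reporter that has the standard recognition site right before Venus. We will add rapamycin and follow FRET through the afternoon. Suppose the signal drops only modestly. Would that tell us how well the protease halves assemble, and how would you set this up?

A quick reading would blame poor assembly for a modest drop, but this reporter is only partly cut in HeLa cells even by intact TEV protease expressed overnight. Fix the substrate first. Keep glycine at P1′, since methionine there nearly abolishes cleavage, and insert FLAG directly after it. Rapamycin-induced split TEV cuts that design nearly completely, given enough protease and about three hours. Rebuild the reporter this way, supply both halves generously, and follow FRET for about three hours after adding rapamycin, alongside cells that have no protease.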